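This method is for isolating RNA from sputum cells to measure human gene expression by RT-qPCR. Standard extraction of induced sputum from people with stable COPD leaves enough bacterial DNA to give a PCR band, even after a genomic DNA (gDNA) eliminator column. That DNA counts as RNA in absorbance readings, and human-specific controls cannot reveal it.

DNase is a poor rescue. Clearance can take up to six rounds and remove a third to a half of the total nucleic acid. Repeated digestion also leaves higher Ct values than the bead method below, especially for long amplicons, probably because the procedure damages RNA.

The DNA probably persists because some bacteria survive the lysis buffer and shield it from removal. Beads probably break them open, although they might instead help by homogenising the viscous lysate. Either way, use this procedure:

1. Divide the processed sputum cells into aliquots of one million.
2. Add the lysis buffer from the RNeasy Plus Mini kit at the kit's recommended volume.
3. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads.
4. Centrifuge at 12,000 × g for 1 minute.
5. Pass the supernatant through the kit's gDNA eliminator column, and purify RNA from the flow-through without DNase.

In stable COPD sputum, this makes bacterial DNA undetectable by endpoint PCR. Both the beads and the kit matter. Glass beads of 3 mm leave some DNA behind. With TRIzol, Direct-zol or NucleoSpin TriPep, bead-treated samples still need several rounds of DNase, although the last two also use columns to remove DNA.

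To confirm clearance, run PCR with universal bacterial primers on RNA that has not been reverse transcribed, alongside an extraction blank and an RNA aliquot spiked with bacterial DNA. Screen the polymerase without template first, because some commercial enzymes contain bacterial DNA.

The procedure does not selectively remove bacterial RNA, so total RNA readings can still overstate human RNA.

For lavage, or sputum from exacerbations or other diseases, include the beads as a cheap precaution and confirm clearance. Check for residual DNA before committing samples to larger cell loads or to sequencing, where traces that endpoint PCR misses could matter.

Standard extraction is right for bacteria-free cells, such as clean cultures. For sputum, default to small ceramic beads with RNeasy Plus Mini, and add DNase only if a bacterial band persists while the blanks are clean.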